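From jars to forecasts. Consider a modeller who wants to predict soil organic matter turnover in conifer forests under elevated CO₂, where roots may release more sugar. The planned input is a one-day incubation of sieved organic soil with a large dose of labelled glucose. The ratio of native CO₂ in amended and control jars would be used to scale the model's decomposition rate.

That ratio could push the forecast the wrong way. Spruce organic soil responds to abundant glucose with less native respiration but several times more gross nitrogen mineralisation over a day.

Add equal ¹⁵N-ammonium to all jars and calculate mineralisation from pool size and label dilution in parallel extractions within 24 hours. Include a realistic dose, since small pulses generally do less, and check living roots and longer periods separately. If the fluxes disagree, try carrying them as two responses. Leave the decomposition rate unscaled until biomass nitrogen and breakdown itself have been measured.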